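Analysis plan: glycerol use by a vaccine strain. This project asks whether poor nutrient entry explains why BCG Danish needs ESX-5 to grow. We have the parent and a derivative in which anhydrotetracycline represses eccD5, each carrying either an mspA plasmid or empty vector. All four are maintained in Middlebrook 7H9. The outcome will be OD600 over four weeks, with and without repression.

The primary comparison will use medium with neither copper nor zinc added. Either metal at its 7H9 level can inhibit a porin-expressing ESX-5 knockdown, so even copper-free 7H9 could understate rescue.

Each litre will contain 2.5 g Na₂HPO₄, 1 g KH₂PO₄, 0.5 g each of monosodium glutamate and ammonium sulfate, 50 mg MgSO₄·7H₂O, 1 mg pyridoxine hydrochloride, and 0.5 mg each of biotin and CaCl₂, with 0.5% glycerol and 0.01% tyloxapol. If growth is too poor, we will add 40 mg/L ferric ammonium citrate.

Strains will be compared within one medium, with matched antibiotics. A lag in the unrepressed porin knockdown will flag possible metal sensitivity, however well the porin-carrying parent grows. Because the evidence for sensitivity and for iron tolerance comes from one M. tuberculosis strain, we will add back each metal separately.

Rescue requires that the repressed porin strain match unrepressed controls, the repressed vector strain stay inhibited, and nothing grow without glycerol. We will also verify EccD5 depletion and retention of the lipid PDIM.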